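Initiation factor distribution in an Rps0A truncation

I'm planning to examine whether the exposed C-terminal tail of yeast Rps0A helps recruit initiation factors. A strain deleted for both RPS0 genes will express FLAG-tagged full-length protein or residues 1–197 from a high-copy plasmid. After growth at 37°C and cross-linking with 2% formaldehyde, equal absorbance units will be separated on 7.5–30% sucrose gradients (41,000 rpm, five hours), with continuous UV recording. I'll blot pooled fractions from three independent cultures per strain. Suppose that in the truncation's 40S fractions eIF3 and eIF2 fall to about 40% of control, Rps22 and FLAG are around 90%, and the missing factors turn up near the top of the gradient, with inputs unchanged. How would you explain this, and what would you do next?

I'm relying on a method developed for yeast with normal ribosomes, where formaldehyde preserves fragile initiation complexes and the 40S peak mostly represents mature subunits. Does this mutant meet those assumptions?

If the truncation assembled poorly, I could see less factor simply because there were fewer subunits. That would require a loss of about 60%, yet Rps22 and FLAG both fall only about 10%. The truncated protein is incorporated, and factor binding per subunit is still only about 45% of control.

Those markers could also count immature particles, since Rps0 supports 20S pre-rRNA processing. However, roughly half the peak would have to be precursor to explain everything. A modest processing defect is plausible, but one that large seems less likely with subunit levels so well maintained.

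With unchanged inputs and the missing factors recovered near the top, my reading is that the tail helps recruit or retain eIF3 and eIF2 on the 40S subunit. The eIF2 loss may be secondary, because eIF3 stabilises its binding. Next I would check 20S versus 18S rRNA in those fractions, test tail binding to purified eIF3, especially Tif32, and compare eIF3 binding to mature mutant and control subunits without cross-linking.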